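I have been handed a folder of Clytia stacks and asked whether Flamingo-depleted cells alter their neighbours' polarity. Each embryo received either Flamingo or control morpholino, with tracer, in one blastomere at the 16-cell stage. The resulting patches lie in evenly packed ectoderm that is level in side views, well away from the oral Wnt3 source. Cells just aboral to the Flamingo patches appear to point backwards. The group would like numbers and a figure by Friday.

My first thought is whether anything besides the knockdown could turn these cells. That happens when a graft fails to integrate and stands out as a rosette ringed by elongated cells, which can act as an aboral pole on its own. These patches, though, grew in place from an injected blastomere and lie level with their surroundings. There is no graft or protrusion to blame, so I can go ahead with the ordinary comparison.

I will segment the apical outlines and calculate atan2(Δy, Δx) from each centroid to its basal body, taking oral as zero. Cells with offsets under 1 µm will go into a separate unpolarised count. For each embryo, I will calculate the circular mean and spread within the patch and among its oral, lateral and aboral neighbours. Then I will compare treatments, with embryos as my replicates.

If the aboral neighbours reverse beside Flamingo patches and stay normal beside controls, I will report that the knockdown affects neighbouring cells. Friday's figure will show an arrow map and the regional means for each embryo.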